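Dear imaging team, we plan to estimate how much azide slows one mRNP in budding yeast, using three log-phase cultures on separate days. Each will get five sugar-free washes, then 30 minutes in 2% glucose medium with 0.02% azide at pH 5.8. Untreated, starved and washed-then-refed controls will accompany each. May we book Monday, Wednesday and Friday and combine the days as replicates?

Yes, once one thing is settled. Combining separately prepared batches assumes that they arrive in comparable states, and cells retain the effects of earlier handling. Mouse melanoma cells that have grown crowded, for instance, form tumours poorly despite high viability, probably because they have matured.

With azide, the trouble arises when delivery varies. Dosing a growing culture directly lowers mRNP diffusion by around 60%, and dosing after sugar-free washes by around 30%, possibly because the cytosol acidifies differently. Mixing those routes would average two different treatments.

Your cultures all follow one fixed route, which is the accepted way to run this assay. Book the three days. For each, calculate slowing as one minus the ratio of treated to untreated diffusion coefficients, then report the mean and spread with your protocol.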